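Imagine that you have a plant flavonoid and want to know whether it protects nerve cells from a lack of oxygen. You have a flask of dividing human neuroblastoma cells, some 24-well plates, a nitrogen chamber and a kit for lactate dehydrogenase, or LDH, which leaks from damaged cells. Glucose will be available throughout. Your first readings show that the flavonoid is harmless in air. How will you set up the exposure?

Most of you would switch to serum-free medium, because serum contains LDH and binds drugs. You would get a clean background, but you might lose nearly all the injury. Serum drives protein synthesis, which costs a great deal of ATP. Resting cells seem able to pay their smaller bill through glycolysis, leaving your flavonoid nothing to rescue.

So keep 10% fetal calf serum, and do not starve the cells first. Equilibrate complete medium under 95% nitrogen and 5% carbon dioxide for about 15 hours. Immediately before hypoxia, replace the old medium with 500 microlitres per well, containing flavonoid or vehicle. Subtract a cell-free blank from both the sample and its matching Triton-lysed maximum, divide the first by the second, and multiply by 100.

Expect cycloheximide at 5 micrograms per millilitre to protect. If your flavonoid does too, ask whether it slows translation.

This picture rests on one line, and certain glioma and lung cancer cells respond the opposite way. Therefore, first try both media, with and without oxygen, for one, two and three days.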